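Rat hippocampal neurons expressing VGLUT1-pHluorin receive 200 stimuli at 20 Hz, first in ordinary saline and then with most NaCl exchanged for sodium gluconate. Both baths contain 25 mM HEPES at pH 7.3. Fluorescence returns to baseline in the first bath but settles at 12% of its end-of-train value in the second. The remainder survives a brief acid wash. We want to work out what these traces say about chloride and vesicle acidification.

Start with what a vesicle swallows: bath anions and bath buffer. Pumping protons inward builds an opposing voltage. Chloride efflux is thought to support glutamate entry, which relieves that voltage.

Suppose that, without chloride, pumping stalls after delivering H protons per unit volume. For mean buffer capacity β,

final pH ≈ 7.3 − H/β.

Trapped HEPES raises β, and therefore the endpoint. With chloride, pumping continues until resting pH is reached. Equal HEPES can thus have unequal effects in the two baths.

It follows that you must vary buffering. Record chloride, gluconate and non-buffering methanesulfonate, each with 5 and 25 mM HEPES. Scale baseline to zero and the train's end to one, then fit F = P + (1 − P)exp(−t/τ), leaving the plateau P free.

Because τ includes endocytosis, measure acidification separately. Apply pH 5.25 MES saline immediately after stimulation and fit the protected signal's decay at 5 frames per second.

If P vanishes with less HEPES or methanesulfonate while slowing persists, chloride speeds acidification and the plateau depends on buffering. This model is inferred from limited evidence and may not fully explain gluconate's effect, so run all six conditions.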